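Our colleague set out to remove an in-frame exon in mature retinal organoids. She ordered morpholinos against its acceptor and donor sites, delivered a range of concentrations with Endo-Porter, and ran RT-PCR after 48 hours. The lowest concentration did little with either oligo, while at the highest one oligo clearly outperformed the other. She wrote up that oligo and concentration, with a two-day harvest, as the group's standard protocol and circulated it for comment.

Most people would likewise pick the condition with the brightest skipped band. That is a fair way to rank oligos, so she should keep her winner. It is a poor way to set the dose, because a two-day assay favours concentrations that injure the tissue and misses the slow response to gentler ones.

She should choose the concentration by lactate dehydrogenase release, starting around 10 µM and anticipating damage from about 25 µM. Weak initial skipping is acceptable. It can grow to something like a third of transcripts by the fourth week without redosing, and exceed half if the dose is repeated weekly.

The revised protocol should therefore compare one dose with four weekly doses, include age-matched control oligo groups, and record every medium change. Each week she should score 100 × skipped / (skipped + full-length), confirming the loss of exon-containing RNA by qPCR. More oligo per dose is the last resort.

Support for the slow rise is limited, so she should see it in her own samples before fixing the harvest date.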